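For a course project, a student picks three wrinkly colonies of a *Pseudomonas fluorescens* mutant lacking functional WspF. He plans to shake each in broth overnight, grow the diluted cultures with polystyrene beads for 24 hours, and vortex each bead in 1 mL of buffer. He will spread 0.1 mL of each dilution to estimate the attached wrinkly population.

**Will every colony be wrinkly?**

Probably not. Smooth variants, likely suppressors saving on matrix, can spread within two days and occupy beads too. He should allow for roughly a third being smooth, although evidence is limited and his plates must decide.

**What should he measure?**

He should disperse and plate both inoculum and bead harvest, then calculate smooth / (smooth + wrinkly) for each. Comparing them shows when variants accumulated.

**Which number answers his question?**

Wrinkly colony-forming units per bead equal wrinkly colonies × dilution factor × 10. Using all colonies would inflate the answer.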